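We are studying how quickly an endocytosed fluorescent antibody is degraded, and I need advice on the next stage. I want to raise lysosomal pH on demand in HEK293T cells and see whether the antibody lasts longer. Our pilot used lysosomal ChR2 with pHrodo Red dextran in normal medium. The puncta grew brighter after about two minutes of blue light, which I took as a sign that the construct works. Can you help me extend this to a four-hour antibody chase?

Your pilot points towards acidification, because pHrodo gets brighter as pH falls. That is how lysosomal ChR2 behaves while V-ATPase is operating, even though protons can pass through it. It raises pH only with the pump blocked. Extending this setup could speed up the degradation you hope to slow.

First, switch to mCherry-tagged lysosomal NpHR3.0. This chloride pump raises luminal pH under 594 nm light with no inhibitor. Cotransfect lysosomal pHluorin, and choose an antibody label that can be distinguished from both fluorescent proteins.

Second, establish the response before adding antibody. Take baseline frames with minimal 488 nm excitation, turn on the yellow light, and calculate F/F0 as background-corrected intensity over its baseline value. With this reporter, brightening means higher pH, and it should develop across one to three minutes. Reduce the power to the least that works, making sure that equally illuminated cells carrying only mCherry and pHluorin show no change.

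Third, if you want to explain the pilot, repeat it with bafilomycin A1. A switch from brightening to dimming would point to V-ATPase involvement.

Fourth, run the chase with 80 ms yellow pulses at 5 Hz and about 2 mW/cm², alongside dark dishes. Cells should tolerate four hours of this, but nobody should assume that the pH shift lasts throughout. Check pHluorin at intervals.

Fifth, measure DQ-BSA in parallel dishes, where you should see reduced breakdown. One cathepsin is an unreliable substitute, as B and L move oppositely.

Finally, include nonconducting and plasma-membrane opsins to establish whether ion transport at the lysosome is required. Even then, voltage or chloride could contribute to any effect on the antibody. The method has only modest replication in one cell line, so rely on your own traces, and calibrate them before stating a pH.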